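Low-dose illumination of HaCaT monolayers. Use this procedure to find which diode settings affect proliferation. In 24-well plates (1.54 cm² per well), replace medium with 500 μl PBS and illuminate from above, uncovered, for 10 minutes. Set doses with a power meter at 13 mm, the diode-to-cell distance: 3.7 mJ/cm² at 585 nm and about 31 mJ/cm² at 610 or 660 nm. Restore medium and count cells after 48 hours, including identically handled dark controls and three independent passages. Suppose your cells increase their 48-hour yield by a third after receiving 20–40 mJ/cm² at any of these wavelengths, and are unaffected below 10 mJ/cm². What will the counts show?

Following the light from diode to cell, the first place it could go missing is the PBS. Your 500 μl forms a layer about 3 mm deep, which absorbs roughly 0.1% at these wavelengths. Surface reflection removes a few percent, and the meniscus redistributes a little. You would need to lose over a third of 31 mJ/cm² to fall below 20, and measuring at the cell distance already accounts for beam spreading.

Absorbed light becomes heat, but the largest dose supplies only about 48 mJ per well, enough for roughly 0.02 °C even if all were retained. The time spent uncovered in PBS is shared by the dark controls. Keep room light off the plates, since these diode intensities are very low.

The counts should be about 1.33 times the dark control at both 610 and 660 nm, and about equal to control at 585 nm. That correctly identifies which of these settings affect proliferation. The 585 nm result reflects its 3.7 mJ/cm² dose being below threshold, so it says nothing against that wavelength. On your assumptions, raising it to about 31 mJ/cm² would give the same increase.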